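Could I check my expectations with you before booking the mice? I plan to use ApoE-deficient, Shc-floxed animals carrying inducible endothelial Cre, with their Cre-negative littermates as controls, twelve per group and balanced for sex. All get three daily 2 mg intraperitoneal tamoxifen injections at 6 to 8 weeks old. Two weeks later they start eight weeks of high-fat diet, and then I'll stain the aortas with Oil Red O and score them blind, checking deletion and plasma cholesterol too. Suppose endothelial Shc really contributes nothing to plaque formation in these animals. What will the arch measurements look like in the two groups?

Tamoxifen sends the inducible Cre into endothelial nuclei for a matter of days. The Shc deletion is permanent, but Cre activity subsides as the drug clears. Plaque then builds because ApoE deficiency and the diet drive cholesterol very high, with lesions favouring the disturbed flow of the inner arch and branch points. Both groups get tamoxifen, so its temporary effects on lipids are shared.

The other thing that differs between them is Cre itself, so could that injure the endothelium and mimic a Shc effect? Active Cre can damage DNA, mainly a concern with sustained activity or rapidly dividing cells. To shift your result, it would have to leave a lasting change big enough to show above the considerable variation in plaque between mice. You are giving a short pulse to largely quiescent aortic endothelium, waiting two weeks, and then measuring lipid accumulated over eight more. I wouldn't expect an effect of that size from this schedule.

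So if Shc contributes nothing, both groups should have clear Oil Red O-positive lesions along the lesser curvature and around the branch origins, with similar mean areas and broadly overlapping individual values. Sex may add some spread, but you have balanced it. Cholesterol should be similarly high in both, and deletion should appear only in the Cre-positive mice. I'd go ahead and book them.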